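Whatever a measurement cannot tell apart, it counts once. You end up with too few things, each credited with too much.

Neuroscientists sort neural responses into clusters to ask how many variables a brain area represents. The best-scoring answer tends to be too small, probably in part because correlated variables produce neighbouring clusters that get treated as one.

People sizing purified gene-delivery particles by scattered light find diameters several times too large. Here the grouping is physical: particles adhere, probably through their sugar coats, and each clump is read as one giant. The mechanisms differ, but the bookkeeping error is shared.

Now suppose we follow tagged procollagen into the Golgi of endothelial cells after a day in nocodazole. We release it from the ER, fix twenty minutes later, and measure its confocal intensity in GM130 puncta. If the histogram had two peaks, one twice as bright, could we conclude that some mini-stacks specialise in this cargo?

Our punctum is the cluster or clump, and its members would be mini-stacks. Two ordinary stacks together would give that brighter peak, and we would have invented a specialist.

Indeed, about half of these objects can be dimers, raising average content 1.5-fold. The literature is divided, so test your cells. Measure deconvolved GM130 lengths, allowing about 0.6 μm per stack, with the boundary between one and two near 0.9 μm. Verify the unit and some pairs by electron microscopy. Divide each intensity by its stack number: if pairing explains the peaks, they should merge. For the cell's average, divide total cargo by total stacks.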